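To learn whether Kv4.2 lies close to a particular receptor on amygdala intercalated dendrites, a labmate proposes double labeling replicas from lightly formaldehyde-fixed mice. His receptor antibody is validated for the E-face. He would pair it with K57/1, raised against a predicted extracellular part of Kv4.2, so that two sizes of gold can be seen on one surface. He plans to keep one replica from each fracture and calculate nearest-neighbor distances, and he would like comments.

The plan needs both halves of each fracture. In aldehyde-fixed intercalated neurons, K57/1 labels the P-face, contrary to what its immunogen predicts. His two labels will therefore fall on opposite faces. E-face images would show receptors with almost no channel gold nearby, and he could conclude that the proteins avoid each other even if they are neighbors.

I recommend this sequence.

1. Fix with 1% formaldehyde and 15% of a saturated picric acid solution. Collect complementary replicas, and keep track of each pair through SDS digestion.
2. Label pilot replicas with K57/1 alone at 2.5 μg/ml, and examine both faces to verify the side for this lot.
3. Process Kv4.2 knockout replicas in parallel, and label extra wild-type replicas with the C-terminal antibody at 1.6 μg/ml. Accept the P-face signal when the knockout lacks it and the second antibody gives the same distribution.
4. Confirm the side by pre-embedding immunogold in freeze-thawed sections, which is subject to different artifacts. Particles should line the cytoplasmic edge of the membrane.
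5. For the main experiment, label one member of each pair for Kv4.2 and the other for the receptor. Find dendrites whose P-face is on the first and whose matching E-face is on the second.
6. Mirror one image, align the pair by membrane outlines and landmarks, and place both sets of particles in common coordinates before measuring distances.

In the paper, he can say plainly that K57/1 gives Kv4.2-dependent P-face labeling in this tissue. The explanation remains open, and loss of signal in a knockout does not locate the binding site, so he should make no claim about which way the loop points. I would approve the project once it is rewritten around matched replica pairs, with Kv4.2 read from the P-face.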